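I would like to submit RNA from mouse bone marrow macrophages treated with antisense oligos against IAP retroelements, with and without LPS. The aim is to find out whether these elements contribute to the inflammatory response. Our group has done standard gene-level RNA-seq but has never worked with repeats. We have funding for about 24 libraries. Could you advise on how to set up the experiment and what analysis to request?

I would use two independent IAP gapmers and a chemistry-matched control, each with and without LPS, in macrophages from four mice, giving 24 libraries.

1. Pilot knockdown for 48 hours, then try 10 to 100 ng/mL LPS for four hours. Include untreated cells and check Tnf and Ifit1, since oligos can themselves be inflammatory.

2. Use same-sex C57BL/6J mice if possible, because IAP insertions vary by strain.

3. Submit DNase-treated RNA, ideally 500 ng with RIN above 8, for stranded, rRNA-depleted, paired-end 150-base sequencing at 50 million pairs each.

4. Request alignment retaining multimappers, TEtranscripts for families, and Telescope or SQuIRE for loci, flagging host-gene readthrough.

5. Ask for DESeq2 testing of the oligo-by-LPS interaction, accounting for mouse, and trust effects shared by both gapmers. Before crediting IAP alone, check whether other expressed retroelement families fell too. Reduced interferon or NF-κB signaling might quiet even unrelated ones, though this is unproven.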